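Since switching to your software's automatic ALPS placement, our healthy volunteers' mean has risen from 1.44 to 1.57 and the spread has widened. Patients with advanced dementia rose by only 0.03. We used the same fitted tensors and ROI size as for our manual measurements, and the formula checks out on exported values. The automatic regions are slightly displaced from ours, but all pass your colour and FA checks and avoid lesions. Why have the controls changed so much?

Most likely the automatic regions include more fibres running left to right, such as callosal fibres medially or subcortical fibres laterally. These raise Dxx yet pass both checks, because colour shows only the dominant direction and FA barely changes. Healthy brains have more of these fibres intact, so a small, variable displacement could raise both the mean and the spread. In advanced dementia, their degeneration would blunt the effect.

To look for them, divide the middle tensor eigenvalue by the smallest (λ2/λ3) and black out voxels above 1.8 on a copy of the colour FA map. The cutoff is empirical, so check that it darkens known crossings and spares coherent tracts. Overlay both sets of regions. I'd expect more black voxels in the controls' automatic ones.

The next possibility is that the automatic regions sit closer to the tract cores, where lower perpendicular diffusivity shrinks the denominator, again mostly in healthy tissue. The third is that the displacement itself differs between groups, because enlarged ventricles change both registration and where a reader places regions.

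To separate these, use your exports to compare automatic and manual values for each of the four diffusivities. Higher Dxx points to crossing fibres and identifies the region responsible. Lower projection Dyy or association Dzz, with higher FA and little rise in Dxx, points to tract cores. Then plot each person's ALPS change against signed displacement along each axis, which will also reveal different offsets between groups. To confirm, move the regions one voxel at a time in five controls and five patients. I'd expect a steep change in controls and a flatter one in patients.

For crossing fibres, shift regions off the black voxels, blinded and using one rule for everyone. Keep the unadjusted values too, since the mask misses shallow or sparse crossings and, because λ2/λ3 resembles ALPS itself, may remove real perivascular signal. For tract cores, either placement is defensible, so choose on scan-rescan repeatability. For unequal offsets, use a study-specific template containing both groups. If none of this works, keep your manual measurements as primary, ideally with a blinded second reader.

Avoid mixing methods or subtracting a fixed correction. The switch has widened your group difference by 0.10, which isn't evidence of better sensitivity to perivascular function, so report both results.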